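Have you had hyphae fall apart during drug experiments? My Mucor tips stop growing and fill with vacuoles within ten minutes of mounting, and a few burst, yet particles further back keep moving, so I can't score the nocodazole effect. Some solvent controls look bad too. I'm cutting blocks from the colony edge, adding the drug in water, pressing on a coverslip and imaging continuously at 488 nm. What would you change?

This looks like mounting damage, most likely osmotic shock from the water plus pressure from the coverslip. Bad solvent controls point the same way, and particles can keep moving well after a tip has stopped growing.

Dilute the drug in the same medium the colony grew on, minus the agar. Use a glass-bottom dish or spacers so that nothing presses on the hyphae. Mucor has few septa, so cutting can drain long stretches. Take a larger block, cut well behind the tips, and allow 30 to 60 minutes in a humid chamber for growth to resume before adding drug gently.

Continuous 488 nm light is the next suspect. Focus in dim transmitted light, lower the laser power, and record bursts of 10 to 20 seconds every few minutes. Keep DMSO matched and ideally at or below 0.5%.

To separate the causes, compare unpressed mounts in water, medium, and medium with DMSO for 20 minutes in brightfield. Then add your laser routine to a healthy mount. If only the illuminated tips fail, it's the light.

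If blocks still suffer, germinate spores directly in the dish, in shallow medium, which avoids cutting altogether. Return to nocodazole once solvent controls keep extending for 30 minutes, and score only hyphae that were growing before treatment.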